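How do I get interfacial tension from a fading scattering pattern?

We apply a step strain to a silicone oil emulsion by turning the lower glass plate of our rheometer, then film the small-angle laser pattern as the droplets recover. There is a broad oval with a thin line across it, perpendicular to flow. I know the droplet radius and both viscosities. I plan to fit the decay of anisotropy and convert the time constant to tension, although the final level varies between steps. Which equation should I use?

Check that thin line before fitting. The plate or optics can generate it, and each step may park different glass in the beam. That could explain your changing baseline and bias the tension.

Record sample-free frames at several lower-plate angles, including your stopping positions, with identical optical and camera settings. Preferably rotate the upper plate too. One blank can miss the line, and crossed polarizers need not remove it.

If it appears, clean or choose clear positions and repeat. Mask what persists with fixed sectors sized from the blanks, treating the pixels as missing. Keep the line if it is absent from all blanks, survives cleaning and reloading, and follows strain reproducibly.

Next, calculate anisotropy in a fixed ring outside the beam stop and fit its late decay for τ. For dilute, slightly deformed Newtonian droplets, tension is (ηR/τ)(2p + 3)(19p + 16)/[40(p + 1)], with matrix viscosity η, radius R and droplet-to-matrix viscosity ratio p. If modest mask changes shift τ appreciably, report the tension as unresolved.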